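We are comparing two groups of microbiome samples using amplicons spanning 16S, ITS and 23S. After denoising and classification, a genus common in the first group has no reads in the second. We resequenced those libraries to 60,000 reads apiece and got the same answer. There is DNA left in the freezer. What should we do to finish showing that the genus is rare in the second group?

Spend that DNA on an assay with different primers. Extra depth helps little if the workflow barely recovers the organism. Zero reads among N gives a 95% bound near 3/(N × r), and relative recovery, r, may be almost nothing. Even a genus at 10% can vanish, and detecting it in your first group does not validate the second.

1. Run short-read 16S sequencing, or genus-specific qPCR alongside total bacterial qPCR, on the same extracts. Include known positives and extraction blanks.
2. Treat a signal clearly above the blanks as a long-read false negative. Otherwise, use the new assay's validated detection limit, as a share of 16S copies, for your ceiling.
3. Classify the long reads before length filtering and denoising, and inspect unassigned variants and related genera. An empty search still leaves failed amplification possible.
4. Check your own workflow with a mock community, preferably of strains from your habitat, since evidence for these losses is limited and varies between labs. Success vouches only for those strains.

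Without independent confirmation, report non-detection and read depth, give no percentage, and state that the genus could still be abundant.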